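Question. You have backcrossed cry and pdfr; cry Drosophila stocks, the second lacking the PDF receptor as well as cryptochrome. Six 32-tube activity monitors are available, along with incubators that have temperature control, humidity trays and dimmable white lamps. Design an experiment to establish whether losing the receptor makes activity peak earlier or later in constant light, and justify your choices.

Model answer. "Constant light" names a condition without giving its strength. Whenever strains are compared under such a condition, one may be sensitive to its strength while the other is indifferent. A steady control therefore cannot show that the chosen setting is unimportant.

Both stocks retain visual input. The cry flies keep nearly the same phase from dim to bright light, but without PDF signaling, phase depends on intensity, by an unsettled mechanism. Receptor mutants lag by several hours in dim light and hardly at all in bright light, while flies missing the peptide itself can change from lagging to leading. A dim experiment alone would suggest a general delay, and a bright one would suggest that the receptor is irrelevant.

I would therefore assign one monitor per genotype to each of 30, 300 and 1,000 lux, measured at the tubes, holding entrainment and temperature equal. I would record nine days to report rhythmicity and period, but take each fly's fitted cosine peak on day two, because double-mutant rhythms fade after four or five cycles. After calculating the difference in circular means at each level, I would bootstrap flies to test for a change with intensity, and repeat the series. If the lag vanished in bright light, I would report a delay only for the intensities that showed it.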